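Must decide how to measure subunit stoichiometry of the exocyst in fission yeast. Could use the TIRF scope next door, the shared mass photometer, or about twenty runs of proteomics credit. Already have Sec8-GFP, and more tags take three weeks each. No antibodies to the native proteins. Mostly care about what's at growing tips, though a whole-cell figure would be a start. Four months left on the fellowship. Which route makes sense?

I would use calibrated fluorescence imaging, since only that tells you what is at growing tips.

1. Tag the other subunits in parallel now, at their own loci with the same GFP as Sec8, and check growth and septation.
2. Meanwhile, optimise on Sec8-GFP. Tips curve out of TIRF range, so use oblique illumination or widefield stacks.
3. Compare background-subtracted intensities at about 50 growing tips per strain over three days. For absolute numbers, include a known standard carrying the same GFP.
4. Spend six to eight proteomics runs on Sec8-GFP pulldowns with GFP nanobody beads and untagged controls, giving approximate whole-cell composition.

Tip ratios are averages, so copies per complex would need photobleaching steps from complexes captured from lysate. Mass photometry is worthwhile only if you can readily purify intact exocyst.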